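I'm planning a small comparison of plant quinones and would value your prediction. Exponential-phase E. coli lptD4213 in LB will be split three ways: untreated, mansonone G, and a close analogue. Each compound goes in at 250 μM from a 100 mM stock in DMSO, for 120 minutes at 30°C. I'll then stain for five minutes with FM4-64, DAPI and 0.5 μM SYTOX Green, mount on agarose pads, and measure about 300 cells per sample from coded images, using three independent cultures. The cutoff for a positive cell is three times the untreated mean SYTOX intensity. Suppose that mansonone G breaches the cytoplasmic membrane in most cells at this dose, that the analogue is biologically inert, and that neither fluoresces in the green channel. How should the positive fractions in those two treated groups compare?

I'll start with what SYTOX Green staining assumes. It was designed for cells whose healthy plasma membrane excludes the dye and whose damaged counterparts still contain nucleic acid to bind it. Does this mutant qualify? The lptD4213 allele makes the outer membrane leaky, but the cytoplasmic membrane remains a barrier to this charged dye. Any modest increase in background is also built into a cutoff taken from the same strain.

I do wonder whether such a sensitive strain could be injured by the solvent, since the untreated sample has none. Going from 100 mM to 250 μM is a 400-fold dilution, giving 0.25% DMSO. I would expect permeabilization to need roughly tens of times more, and DMSO already crosses normal envelopes readily, so the outer membrane defect should matter little. The analogue sample also receives the same amount, so solvent alone couldn't create a difference between the treated groups.

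Would the damaged cells still contain DNA after two hours? Complete lysis could leave dim ghosts, but a breach that admits a small dye will usually retain a chromosome. Most cells would have to empty to erase the contrast, and the FM4-64 and DAPI images would show that.

I therefore expect a much higher positive fraction with mansonone G, with most cells exceeding the threefold cutoff. The analogue group should resemble the untreated culture, with roughly a few percent positive or fewer.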